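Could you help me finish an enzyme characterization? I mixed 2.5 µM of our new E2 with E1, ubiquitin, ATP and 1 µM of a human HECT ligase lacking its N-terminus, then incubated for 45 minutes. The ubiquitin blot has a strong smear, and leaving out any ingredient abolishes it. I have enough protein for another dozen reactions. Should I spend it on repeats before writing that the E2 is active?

Spend it on testing the chemistry. Leaving out the E2 removes the protein along with its activity, and a shortened HECT ligase can respond to an E2 that carries nothing. Nobody knows how often, and repeats won't tell you. Change the catalytic cysteine to alanine, check folding, and run equal amounts of mutant and wild type. Separately, look for a reduction-sensitive E2–ubiquitin band without ligase. Claim transfer only if that band forms and the mutant loses the smear. If yours resembles UBE2N, charge it without its partner, try ligase reactions with and without the partner, and check for monoubiquitination and free chains.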